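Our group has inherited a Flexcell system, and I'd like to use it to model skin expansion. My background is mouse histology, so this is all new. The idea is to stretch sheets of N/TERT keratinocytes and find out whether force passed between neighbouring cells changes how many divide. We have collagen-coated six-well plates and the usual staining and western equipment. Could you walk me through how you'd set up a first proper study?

Start by testing whether stretch changes division in an intact sheet, then disrupt the junctions to see whether the effect depends on them.

- Check the rig first. Confirm that your plates are flexible-bottomed BioFlex plates matching the loading posts, lubricate the posts, and look for vacuum leaks. Measure ink dots on a spare membrane to verify the strain.
- Seed about 400,000 to 500,000 cells per well in keratinocyte serum-free medium. At confluence, raise calcium to about 1.2 mM for 24 hours, since junctions form poorly in low calcium. Check for continuous E-cadherin staining at cell borders.
- Begin with a held 10% equibiaxial stretch, which resembles a tissue expander better than cyclic stretch does. Keep unstretched controls on identical plates in the same incubator. If sheets peel, ramp up slowly or drop to 5%.
- Pilot 8, 24 and 48 hours, adding 10 µM EdU for the last two hours to label DNA synthesis. Feed all wells on the same schedule, because fresh medium itself stimulates division.
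- Include stretched and unstretched wells with vehicle or the focal adhesion kinase (FAK) inhibitor PF-573228, from two hours before stretch until fixation. Even with few visible focal adhesions, stretch can activate growth-promoting FAK and mask inhibition from junctions. This may not hold in N/TERTs, so check whether stretch raises phospho-FAK (Tyr925). Start at 10 µM and titrate to the lowest dose that blocks any rise while cells stay attached and dividing.
- Fix in the well with 4% paraformaldehyde for 15 minutes, stain, then cut out the membrane and mount it cells up. Score the EdU-positive fraction blind in at least 1,000 nuclei per well, using the centre over the post, where strain is uniform. Phospho-histone H3 staining will confirm mitoses.

At the best time point, compare stretched and unstretched sheets with either an azide-free E-cadherin blocking antibody or an isotype control, added from the calcium switch. If stretch activates FAK, run all four groups with the inhibitor. Check that junctions really are disrupted, as P-cadherin can compensate. Alpha-catenin knockdown is a good follow-up because it uncouples cadherins from actin. Run three independent experiments, counting each as one replicate.

A smaller stretch response after blocking supports junction dependence. Every cell is also pulled through its substrate, so add junctional vinculin staining as evidence that the contacts bear more load.

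If the pilot shows nothing, check baseline EdU first. Busy controls can mask an increase, so try another day at confluence or withdraw EGF overnight.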